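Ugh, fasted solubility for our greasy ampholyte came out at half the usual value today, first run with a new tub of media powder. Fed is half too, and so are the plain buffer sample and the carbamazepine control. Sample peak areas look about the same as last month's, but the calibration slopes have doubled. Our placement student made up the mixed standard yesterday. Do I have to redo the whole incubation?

Probably not. Unchanged sample areas and doubled slopes point to a standard that's twice its stated strength, and the plain buffer result clears the new powder.

1. Go through the preparation with the student. Since both compounds shifted, look for a shared step, such as a half-size flask, a double aliquot or a skipped twofold dilution.
2. Check that the concentrations in the processing method match what was made, and that the standards' injection volume hasn't changed.
3. Make a fresh standard from independent weighings and inject it beside yesterday's. If it gives half the area at the same nominal concentration, run a fresh curve and reprocess today's samples.

Carbamazepine returning to its usual range confirms the fix. If both standards agree instead, check the injection and detector settings, then reinject standards and samples together. Keep the diluted filtrates until then, as you'd only need to reincubate if they needed rerunning and had been lost or had deteriorated.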